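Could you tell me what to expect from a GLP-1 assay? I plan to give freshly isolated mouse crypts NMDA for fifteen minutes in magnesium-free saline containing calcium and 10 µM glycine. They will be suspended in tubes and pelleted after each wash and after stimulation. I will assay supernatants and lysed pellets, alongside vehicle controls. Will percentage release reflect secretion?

Most people would ask about the receptor's co-agonist, and you supply it, though 300 µM glycine is worth trying alongside your 10 µM.

What catches my eye is the transfer of cells into a different liquid. When a measurement relies on something staying stuck down, such a change can silently spoil it, as when hydrogel microneedles lift out of skin under a liquid reservoir and make a drug seem unable to cross. Established crypts on plates can likewise detach rapidly without magnesium, probably through weakened integrin binding. Their hormone then goes missing from the lysate, inflating percentage release.

That requires an attachment to lose, and your crypts have none. The centrifuge collects them whether or not they can grip matrix.

Go ahead with the magnesium-free saline, which relieves the channel block. Calculate 100 × supernatant / (supernatant + pellet) and compare it with vehicle. Expect no inflation from detachment, though whether NMDA changes secretion remains for the experiment to show.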